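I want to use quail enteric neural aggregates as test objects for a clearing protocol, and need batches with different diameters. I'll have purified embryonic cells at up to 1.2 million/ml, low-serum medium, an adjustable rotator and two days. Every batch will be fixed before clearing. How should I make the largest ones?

Survival in the clearing reagents needn't concern you, because the aggregates will be fixed. The harder matter is controlling size in something that assembles itself. Supplying more material can simply create more starting points, and if the resulting clusters resist merging, each may get less.

Here a crest-cell shell makes the aggregates poorly adhesive, which may explain their response to crowding. Using your most concentrated suspension for the largest batch would probably give you your smallest.

Size is neither fixed nor increased by extra cells. At 18 hours it is much the same from 0.17 to 0.5 million cells/ml and then decreases, with number expected to rise disproportionately. Dilute to 0.3 million and use time instead, harvesting at 18 hours and, for the largest batch, at 48. Rotating at 150 rpm should add a little, and an NCAM-high fraction gives larger aggregates if composition may vary. Measure each batch before clearing.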